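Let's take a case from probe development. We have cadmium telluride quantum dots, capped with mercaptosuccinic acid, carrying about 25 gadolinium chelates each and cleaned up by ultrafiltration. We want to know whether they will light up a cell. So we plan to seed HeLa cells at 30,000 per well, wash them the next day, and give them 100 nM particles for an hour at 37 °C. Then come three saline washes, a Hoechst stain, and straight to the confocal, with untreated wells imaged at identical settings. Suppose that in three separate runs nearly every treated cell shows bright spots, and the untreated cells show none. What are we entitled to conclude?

We can start by asking what separates treated from untreated wells besides particle fluorescence. With both washed, stained and imaged alike, ordinary autofluorescence and Hoechst bleed-through should appear in both, so neither explains the spots.

Toxicity would not cancel, since only treated cells meet cadmium and gadolinium. However, 100 nM particles carry just 2.5 µM gadolinium, held in chelates, and most of the cadmium remains in the crystals over an hour. Ultrafiltration has also reduced free metal. To mislead us, injury would have to create bright spots in nearly every cell within that hour, whereas stress autofluorescence is generally faint beside quantum dots. Toxicity could matter for longer exposures, but it is a poor explanation here.

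The other difference is that treated wells contain particles that can stick to surfaces. Three washes should remove most loose material, and scattered deposits would hardly mark nearly every cell without also being obvious between cells. Particles bound to the outer membrane could contribute substantially, but those still label the cell.

So we can conclude that the conjugates remain fluorescent and reproducibly label HeLa cells at 100 nM after one hour at 37 °C. The spots probably represent endosomal uptake along with some surface clusters. Claiming internalisation specifically would take z-stacks with a membrane marker, and long-term safety and MRI contrast are separate questions. The probe does light up cells.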